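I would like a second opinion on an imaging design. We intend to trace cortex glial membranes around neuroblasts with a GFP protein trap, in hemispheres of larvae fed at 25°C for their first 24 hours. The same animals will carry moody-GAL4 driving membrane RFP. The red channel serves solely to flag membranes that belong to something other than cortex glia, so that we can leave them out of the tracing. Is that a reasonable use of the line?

A hurried figure legend might call everything red "subperineurial," which would be wrong: in these hemispheres, moody-GAL4 marks just under half of neuropil glia as well as most subperineurial glia. Assigning a signal or phenotype to one of those subtypes would call for counting the labeled cells first.

You are only reading red as "not cortex glia," and the driver labels no cortex glia under your conditions. Either kind of red membrane belongs outside your tracing. Keep the line, exclude the red membranes, and trace as planned.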